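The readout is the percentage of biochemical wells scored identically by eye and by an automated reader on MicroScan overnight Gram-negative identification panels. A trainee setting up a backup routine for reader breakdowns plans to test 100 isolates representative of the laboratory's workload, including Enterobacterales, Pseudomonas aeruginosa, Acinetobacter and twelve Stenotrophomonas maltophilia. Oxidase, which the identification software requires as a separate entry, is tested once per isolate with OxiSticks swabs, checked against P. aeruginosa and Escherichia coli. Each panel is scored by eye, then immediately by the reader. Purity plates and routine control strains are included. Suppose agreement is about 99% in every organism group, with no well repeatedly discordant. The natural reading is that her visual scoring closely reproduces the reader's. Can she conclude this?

The claim is that two ways of reading the same wells give the same calls, so I need to see whether anything could produce 99% agreement without that being true.

I'll start with independence. If she saw the reader's output first, it could sway her on borderline colours. But she scores by eye first, and the reader's optical measurements don't depend on her opinion. The readings are back to back on one panel, so inoculum and incubation are shared and colours have little time to drift.

Oxidase gives me more pause. S. maltophilia is traditionally listed as oxidase negative, but it can test positive, and controls with P. aeruginosa and E. coli wouldn't reveal that. An unexpected entry could push the software towards the same wrong name for both readings. Does that reach her endpoint, though? Oxidase is entered separately, and she is counting matching biochemical wells. A wrong entry can't change the colour of a well or make her call match the reader's. It would matter for identification accuracy, which she isn't claiming.

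Could easy negatives inflate the agreement? Acinetobacter and S. maltophilia leave many wells negative, so I should check the scale. With roughly 30 biochemical wells per panel, twelve S. maltophilia give about 360 comparisons, and 1% disagreement means about four mismatches. Even with only five positive wells per isolate, and every mismatch falling among those, she would still match about 56 of 60 positives. Consistently misreading one weak reaction would also show up as a repeatedly discordant well, and there is none. Nor can the Enterobacterales be masking a poor group, since agreement holds in each.

Mixed cultures and faulty panels are covered by the purity plates and control strains, and would be common to both readings anyway. As for sampling, wells within an isolate aren't fully independent, but about 3,000 comparisons across 100 representative isolates are ample for a statement about her own scoring of this laboratory's workload.

None of these undermines the comparison, so I would run it as planned. Given those results, she can conclude that her visual scoring closely reproduces the reader's.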